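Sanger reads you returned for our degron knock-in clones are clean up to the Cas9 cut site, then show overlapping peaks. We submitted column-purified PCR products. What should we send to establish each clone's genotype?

Please send a fresh, purified PCR product from each clone for long-read amplicon sequencing, plus one from the parental line. Overlapping peaks starting at the cut site usually mean different alleles, such as a knock-in alongside a wild-type or indel allele, and long reads resolve them individually.

Use a high-fidelity polymerase and primers outside both homology arms, with enough extension time for the full insert. About 20 µL at 20 to 50 ng/µL, measured by fluorometry, is usually ample. Purify the whole reaction to keep every allele, and include a gel image, the primer and guide details, and the expected wild-type and knock-in sequences.

If you prefer Sanger, gel-purify well-separated bands and submit each with primers covering both junctions and the insert. For alleles of similar size, clone the product and send eight to twelve minipreps per cell clone. ICE or TIDE can often resolve small indels from your existing traces, given a parental trace.

More than two alleles suggests a mixed clone or extra copies of the locus, so reclone if the copy number doesn't explain it. If only the knock-in appears, confirm copy number by qPCR or digital PCR before calling it homozygous, because a large deletion can hide the other allele.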